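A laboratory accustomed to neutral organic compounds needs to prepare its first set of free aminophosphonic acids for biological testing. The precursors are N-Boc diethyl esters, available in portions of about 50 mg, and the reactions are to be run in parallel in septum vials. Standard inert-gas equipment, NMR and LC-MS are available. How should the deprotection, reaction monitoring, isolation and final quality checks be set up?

I would remove Boc and the esters together with TMSBr, adding 3-mercaptopropyl silica and triethylamine to trap the ethyl bromide released. It can otherwise ethylate the amine, even without base. Treat the amounts as starting points, and take one compound through before committing the set.

Combine each portion with dry thiol silica and triethylamine (3 to 4 equivalents each). Add 1.5 mL of dry acetonitrile, or enough for a mobile slurry, then about 8 equivalents of fresh TMSBr at 0 °C. Stir at room temperature, using PTFE-faced septa and a nitrogen line vented through a bubbler.

Check methanol-quenched aliquots at 4 hours and the next morning by LC-MS and phosphorus NMR, allowing up to two days. M+28 can be monoester or N-ethyl product, so identify it before extending the reaction. The ester CH2 is near 4.0 ppm and couples to phosphorus, whereas N-ethyl is near 3.1 ppm. Triethylammonium mimics the latter, so desalt before assigning it.

Once complete, filter, rinse with acetonitrile and evaporate through a cold trap. Wash the silica with aqueous methanol, stir the residue in those washings for an hour and evaporate again. Skip extraction and silica chromatography, since the products are very polar. Desalt on acid-form Dowex 50, eluting with water and then dilute ammonia, and lyophilize. Keep all fractions until the product is located. Precipitation from ethanol with propylene oxide is quicker for compounds that crystallize readily.

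Finish with proton and phosphorus NMR, HILIC-MS and a halide test. Determine stock concentrations by quantitative NMR, because water and counterions make weights unreliable, and neutralize the stocks before testing.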